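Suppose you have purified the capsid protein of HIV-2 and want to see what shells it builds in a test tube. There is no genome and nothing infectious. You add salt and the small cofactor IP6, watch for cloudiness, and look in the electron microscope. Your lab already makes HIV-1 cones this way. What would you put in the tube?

Most of you would reach for sodium chloride at pH 6. But this protein cares which anion you choose. You can reach three molar NaCl, with IP6 present, and see nothing. Give it one molar potassium glutamate, and assembly begins in minutes. So use that, with 200 micromolar protein and one millimolar IP6, for an hour at 37 degrees. Buffer at pH 7.0 for cones and tubes, because acid gets you mostly spheres. The picture is still mixed across laboratories, so try the two salts side by side and look for yourselves.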